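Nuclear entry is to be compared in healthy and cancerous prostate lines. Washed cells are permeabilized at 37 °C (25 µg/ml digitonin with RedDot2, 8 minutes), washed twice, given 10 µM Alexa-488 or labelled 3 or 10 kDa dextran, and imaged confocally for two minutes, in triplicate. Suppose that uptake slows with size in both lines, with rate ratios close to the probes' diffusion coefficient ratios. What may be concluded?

Digitonin deserves the closest look, because your probes must cross the holes it makes before reaching the nucleus. If those holes sieved appreciably, the 10 kDa dextran would lag more than its diffusion coefficient predicts. You see no such departure, and digitonin lesions ordinarily pass whole proteins, so this is unlikely to matter.

Warm digitonin could also damage the nuclear envelope, which RedDot2 would not reveal. That would need to affect most nuclei to dominate, and the cholesterol-poor envelope is usually spared at this dose. Exclusion of 70 kDa dextran would confirm it. The washes also remove soluble transport factors, but these probes need none, and RedDot2 binding to DNA is unlikely to reorder their rates.

You can conclude that entry in both permeabilized lines is consistent with passive diffusion, with little additional size selection up to 10 kDa and no evident difference between lines in that size dependence. Matching ratios do not imply equal absolute permeability, which requires comparing rates with nuclear size accounted for. Nor do they establish that nuclear pores are the slowest step, since diffusion towards the nucleus scales similarly, or say anything about larger cargo or active import.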